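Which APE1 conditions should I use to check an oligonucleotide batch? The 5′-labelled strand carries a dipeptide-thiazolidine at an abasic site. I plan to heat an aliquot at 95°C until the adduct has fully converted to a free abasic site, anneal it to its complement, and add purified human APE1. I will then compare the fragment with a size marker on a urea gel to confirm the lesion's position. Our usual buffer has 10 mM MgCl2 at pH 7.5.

Most people would start with the usual buffer and a little enzyme, and that is right here.

That choice causes trouble when the dipeptide is still attached. APE1 then barely cuts, mainly because of the high magnesium, and you need 0.1 mM MgCl2 at pH 6.8 to get slow incision. Your heating step removes the peptide before the enzyme arrives. The substrate is an ordinary abasic site, which APE1 cuts readily in standard buffer.

1. Heat the aliquot as planned, and save some for the gel beside unheated material. This shows that conversion is complete and reveals any strand breakage, since abasic DNA is itself fragile when hot. Avoid heating for longer than conversion requires.

2. Cool the strand and anneal it with excess complement. A convenient amount is 60 fmol of labelled strand with 200 fmol of complement for each 10 µl reaction.

3. Use 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, or your equivalent standard mix.

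4. Add about 0.1 nM APE1 and incubate at 30°C for ten minutes. If some substrate remains, allow a little longer or check the activity of your enzyme dilution.

5. In parallel, run the heated, annealed DNA without enzyme, so that you can separate APE1 cleavage from background breakage. Include a known abasic duplex as a positive control and a lesion-free duplex as a negative one.

6. Stop the reactions with EDTA and formamide, and resolve them by 20% urea-PAGE without prolonged heating before loading. APE1 cuts directly 5′ to the abasic site, so the labelled fragment should match a marker ending at the nucleotide just before the lesion.

This gives you the position of the site, which is what you asked for. Use your usual buffer, and accept the position as correct if the enzyme-dependent band matches that marker.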